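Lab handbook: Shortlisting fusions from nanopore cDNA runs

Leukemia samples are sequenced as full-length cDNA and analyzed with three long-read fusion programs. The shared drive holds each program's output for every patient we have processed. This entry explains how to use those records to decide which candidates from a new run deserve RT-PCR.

1. Standardize gene names and match pairs in either order, keeping each program's orientation, breakpoints and read counts. Later steps depend on knowing who reported what.

2. Require two programs to agree within a sample, in archived and new runs alike. Demanding all three loses real fusions.

3. For each pair, divide the archived patients with such agreement by all patients analyzed. This step matters most. Counting any report lets one error-prone program make a true driver appear widespread.

4. Remove pairs above 10%, raising that cutoff if it does not comfortably exceed your commonest driver's prevalence.

5. Tabulate each program's frequencies too. If only one reports a pair habitually, discount its vote and review the remaining support. If two do, they may share an error.

6. Keep known pathogenic pairs with two votes, and review those with one, because weak detections can be real.

7. Run confirmed cases with step 6 on and off, excluding each patient from the archive. These settings are unproven for long reads, and this reveals where an unlisted driver would be lost.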